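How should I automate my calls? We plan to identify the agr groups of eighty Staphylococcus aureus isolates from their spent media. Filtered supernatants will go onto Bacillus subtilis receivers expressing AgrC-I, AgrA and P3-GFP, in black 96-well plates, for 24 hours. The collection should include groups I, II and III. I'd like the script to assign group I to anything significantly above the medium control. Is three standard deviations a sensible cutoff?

Best answer: Any cutoff assumes that your receptor is as selective in a borrowed cell as it is at home. That can fail when a sensor changes host: molecules that used to block it may now switch it on, and a positive no longer identifies the ligand.

Your group-III isolates secrete AIP-III, which inhibits AgrC-I in S. aureus. In the Bacillus receiver, 10 µM of the pure peptide instead gives about 70% of the AIP-I response, and the cause is unresolved. I can't say how strongly your supernatants will act, but you risk calling group III as group I, however good the statistics.

You can't import the native pattern of responses, or its size, so pilot before writing the script. Compare uninduced cells with induced cells given vehicle or saturating AIP-I. Basal AgrA activity may leave only about twofold between the last two, in which case titrate the inducer and recheck growth. Next run pure AIP-I, AIP-II and AIP-III, plus dilution series of supernatants from known members of each group. If groups I and III overlap, have the script output "I or III", and resolve those isolates with an S. aureus group-I reporter.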